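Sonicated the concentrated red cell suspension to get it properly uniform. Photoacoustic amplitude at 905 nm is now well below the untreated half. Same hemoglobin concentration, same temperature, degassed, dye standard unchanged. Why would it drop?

Sonication most likely lysed the cells. In concentrated suspensions, near-infrared amplitude tends to follow intact-cell hematocrit, even though the released hemoglobin still absorbs. The reason is unsettled, but lysis removes scattering that can raise local fluence. It changes neither total hemoglobin nor the dye standard.

1. The quickest check is to spin both halves. Red supernatant and a smaller pellet confirm lysis, and replacing part of an untreated aliquot with freeze-thawed suspension should also lower its signal.
2. If the cells are intact, degassing may have removed oxygen, and deoxyhemoglobin absorbs about a third less at 905 nm. Comparing the halves at 800 nm, or reoxygenating both, should then close the gap.

Lysis is irreversible, so the next run needs untreated cells, mixed by ten gentle inversions just before each reading. If a fully uniform liquid is essential, lysate works, but needs its own calibration.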